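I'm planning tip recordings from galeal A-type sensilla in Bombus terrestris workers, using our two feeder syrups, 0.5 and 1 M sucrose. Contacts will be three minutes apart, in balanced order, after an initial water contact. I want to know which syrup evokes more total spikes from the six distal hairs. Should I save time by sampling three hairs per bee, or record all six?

**Best answer:** Your solvent can itself drive the readout, which matters whenever an effect is measured against a solvent control, because an active control makes it look smaller. Cell biologists meet this when a medium change alone lowers the histone marks that their drug was supposed to reduce.

On the galea, hairs 4–6 fire more to water than hairs 1–3. Those spikes can't be sorted from sugar spikes, and solutes suppress them, so subtraction overcorrects. That is why threshold work should stick to hairs 1–3.

But the error requires you to be isolating the sugar-driven share. You are comparing total output between two syrups. The water count never enters that difference, and any water-driven spikes that persist in syrup belong in your total. Record all six, since that is the set you want to describe, and compare the syrups within each bee.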